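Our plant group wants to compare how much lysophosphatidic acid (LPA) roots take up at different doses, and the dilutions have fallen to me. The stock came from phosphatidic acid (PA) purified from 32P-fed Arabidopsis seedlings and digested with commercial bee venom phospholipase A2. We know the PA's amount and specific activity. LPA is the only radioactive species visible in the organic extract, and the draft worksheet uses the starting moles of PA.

Doses copied from that worksheet could overstate the LPA and conceal an extra lipid reaching the roots. Bee venom preparations can dephosphorylate LPA, probably through a contaminating phosphatase, and the resulting monoglyceride carries no 32P to reveal it. I will base the dilutions on recovered LPA counts divided by the PA's decay-corrected specific activity. I will also separate an aliquot in hexane/diethyl ether/acetic acid (60:40:1), with a monoglyceride standard, and stain the plate with primuline. A matching band means I should isolate the LPA and measure it again before dosing.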